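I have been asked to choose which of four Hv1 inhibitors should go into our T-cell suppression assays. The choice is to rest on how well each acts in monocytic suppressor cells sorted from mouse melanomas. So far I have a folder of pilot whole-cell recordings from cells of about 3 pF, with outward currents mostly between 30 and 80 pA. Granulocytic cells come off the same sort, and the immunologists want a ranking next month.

My ranking will only be as good as the cells I admit. Ordinarily I would demand a sizable step current and near-Nernstian tail reversal. With tails this small, residual leak drags reversal toward zero, so I would throw away real Hv1 recordings. Repeated long steps also seem hard on these cells, although that is unquantified and I should watch seal survival myself.

I will therefore work this way.

1. I will use strongly buffered solutions with impermeant ions, at pH 6.2 inside and 7.4 outside.
2. From −80 mV, I will ramp from −60 to +150 mV over two seconds, every 10–15 seconds.
3. For every sweep, I will fit I = aV + b between −60 and −30 mV, check that this stretch is linear and subthreshold, and subtract the line throughout. A 2 GΩ seal passes about 70 pA at the reading voltage, so uncorrected leak could make my best inhibitor look mediocre.
4. I will average the corrected current near +145 mV over two or three stable sweeps.
5. I will pass through bath pH 6.4, 6.2 and 5.7 and return. Current should shrink reversibly, with threshold climbing from about −15 mV by roughly 40 mV per unit.
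6. Back at pH 7.4, I will apply one compound per cell and compare plateau I(drug)/I(baseline) with time-matched vehicle.
7. I will finish with 200 µM ClGBI, expecting about three quarters of the current to disappear. It goes last because it washes out slowly.

A cell counts if leak and baseline are stable, the signal clearly exceeds subtraction error, and the pH response reverses. My pilot noise and drift will set the cutoffs.

I will rank by remaining fraction at a common concentration. Slowed or shifted gating could flatter a compound, so I will examine the winner with steps in granulocytic cells, using reversal there to check for internal pH changes. That support is only indirect.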